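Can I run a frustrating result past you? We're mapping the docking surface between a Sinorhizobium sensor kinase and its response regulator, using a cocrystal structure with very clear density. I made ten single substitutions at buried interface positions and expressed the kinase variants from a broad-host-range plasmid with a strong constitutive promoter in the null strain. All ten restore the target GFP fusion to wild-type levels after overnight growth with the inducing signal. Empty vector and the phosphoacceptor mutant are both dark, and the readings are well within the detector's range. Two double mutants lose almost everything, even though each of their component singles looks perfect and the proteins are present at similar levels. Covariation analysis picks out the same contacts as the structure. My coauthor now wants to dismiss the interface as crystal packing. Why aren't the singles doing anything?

Your singles probably do weaken binding, but the assay hides it. Excess kinase drives complex formation despite poorer affinity, and overnight induction lets even slow phosphotransfer bring GFP to its plateau. The promoter can be saturated while the detector is comfortably in range.

The doubles fit this explanation. If each substitution costs tenfold in affinity, the pair costs about a hundredfold, which could exhaust the spare capacity. Together with the covariation, that argues strongly against crystal packing.

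I'd start with wild type, the two doubles and their component singles:

- Measure earlier and with less signal, using the strains you have. Try six to eight signal concentrations and sample from about 30 minutes to six hours. A slower rise or shifted response curve would expose the defect.
- Bring the kinase down to native levels, which is the most important fix. Use its own promoter in single copy, ideally at the native locus, and check abundance by Western. Alternatively, titrate a tight inducible promoter and find the lowest expression at which wild type works well. Weakened variants should need more protein to match it.
- Follow shutoff after washing out the signal. If the kinase is also a phosphatase, docking mutations can impair both reactions and leave steady-state output nearly unchanged. Look for raised basal activity or slower decay, using qPCR because GFP persists.

If the singles remain normal, measure phosphotransfer with purified proteins, starting at about ten seconds and using radiolabel or Phos-tag gels. Long incubations will hide the differences again. Some positions may truly contribute little, particularly with conservative substitutions, so try a charged or bulky residue there.

For your coauthor, the key control is showing that the doubles still autophosphorylate but transfer poorly, since normal abundance doesn't establish normal folding. Rescue by a compensating substitution across the interface in the regulator would be stronger still, although a failed rescue wouldn't count for much.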